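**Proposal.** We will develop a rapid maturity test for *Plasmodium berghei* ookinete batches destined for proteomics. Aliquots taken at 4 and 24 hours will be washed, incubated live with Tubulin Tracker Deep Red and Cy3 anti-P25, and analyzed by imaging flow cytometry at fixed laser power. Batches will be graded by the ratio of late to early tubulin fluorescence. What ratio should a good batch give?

**Review.** This ratio depends on a reagent entering cells equally well before and after they remodel themselves. Wherever material becomes harder to enter, a shortfall in delivery gets read as a weak response. Catheter pieces implanted in rodents offer a warning: they become plugged with tissue, which is probably why an active antibiotic can seem powerless against the biofilm inside.

Your dye may be shut out, as that drug seems to be. It labels intact 4-hour zygotes but can barely stain intact 24-hour ookinetes, despite their extensive microtubules. A good batch could therefore score below one, and you might discard your best cultures.

Other laboratories have had mixed results, so please add a pilot. Stain 24-hour aliquots with and without a 2-minute pretreatment in 250 µg/mL lysophosphatidylcholine, followed by a wash. Use the dye at 1:2000 for 45 minutes at room temperature. If exclusion is occurring, treatment should uncover peripheral arrays in a subset of cells. Because intensity will still reflect access, drop the ratio. Grade batches by the proportion of P25-positive cells that are elongated, and report the treated aliquot's staining pattern and labeled fraction as supporting evidence.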